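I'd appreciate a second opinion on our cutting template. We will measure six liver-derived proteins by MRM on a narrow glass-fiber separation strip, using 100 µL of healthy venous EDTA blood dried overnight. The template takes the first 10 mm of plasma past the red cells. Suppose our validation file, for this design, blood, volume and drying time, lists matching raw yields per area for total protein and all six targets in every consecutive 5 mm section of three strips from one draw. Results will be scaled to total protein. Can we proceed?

Yes, use the template as drawn. Cutting against the red cells is a concern where recovery changes along the strip. On one glass-fiber design loaded with 250 µL of healthy venous blood, the first 5 mm gives nearly twice as much protein per area as the next 15 mm, and the cut there is moved out to 5 to 20 mm.

Those distances are not a rule for every device. A different design calls for a comparison of consecutive sections under its own working conditions, and your file supplies exactly that. The yields are raw, so scaling cannot have hidden a slope, and they are level for your six targets as well as for total protein. The plasma next to your red cells is therefore as representative as the plasma farther out. Skipping it would cost material for no benefit.

Align the template with the red-cell edge, take the 10 mm piece and elute in a constant volume. Store the raw responses, apply your planned scaling by mean total protein over each strip's total protein, and run the samples.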